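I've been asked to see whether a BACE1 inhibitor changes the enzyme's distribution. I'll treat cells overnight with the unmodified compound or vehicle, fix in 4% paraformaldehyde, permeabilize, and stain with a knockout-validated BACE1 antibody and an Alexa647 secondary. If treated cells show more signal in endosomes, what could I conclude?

An inhibitor, a bulky dye and fixation make me pause, because labels can change how small carriers bind. Even a short detection tag can inactivate a twenty-residue peptide. And when dyes are attached to one BACE1 inhibitor, Alexa647 gives less than a hundredth of the potency of Alexa488 and fails to stain fixed cells. For such a probe, I'd choose the dye by binding first.

But that requires the dye to be part of the ligand. My inhibitor carries nothing, and Alexa647 arrives afterwards on a secondary antibody, with no need to fit beside the active site.

So a reproducible increase over vehicle would support more endosomal BACE1 after treatment. I'll keep Alexa647 for its low background, and stain and image both groups identically, as usual.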